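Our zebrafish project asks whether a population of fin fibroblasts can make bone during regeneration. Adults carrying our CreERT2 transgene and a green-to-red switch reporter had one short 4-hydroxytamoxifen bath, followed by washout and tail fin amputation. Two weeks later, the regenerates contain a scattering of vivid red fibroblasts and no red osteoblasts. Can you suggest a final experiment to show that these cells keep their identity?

Repeat the trace with an independent switch reporter. When Cre activity is brief, reporters can differ greatly in how often they recombine, so vivid fibroblasts do not guarantee that bone-forming descendants would be marked.

Raise driver-positive siblings carrying either reporter and treat them in the same bath, repeating with several clutches. Measure the labeled fraction of fibroblasts at amputation, then the proportion of labeled regenerate cells that are osteoblasts. Rely on the line that labels more cells, even if it is fainter. If both label sparsely, bone formation remains an open possibility.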